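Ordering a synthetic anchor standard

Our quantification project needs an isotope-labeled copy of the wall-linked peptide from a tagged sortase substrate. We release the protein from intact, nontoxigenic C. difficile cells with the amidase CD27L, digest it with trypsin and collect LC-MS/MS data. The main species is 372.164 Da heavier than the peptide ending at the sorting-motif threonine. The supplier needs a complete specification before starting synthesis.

Establish residue order before ordering. The amidase annotation suggests L-Ala, D-Glu and meso-diaminopimelate (mDAP), but stems from this preparation can lack L-Ala. The likelier stem begins at D-Glu and ends in D-Ala. Both have the same formula, so the wrong standard would pass a mass check.

1. Look for loss of 129.043 Da with y ions shifted by 243.122 Da. Glu leaving while Ala remains places Glu first.
2. Look for loss of 89.048 Da, because it places Ala at a C terminus.
3. Check for losses of 71.037 and 200.080 Da, which would instead support alanine first.
4. Find threonine-containing y ions carrying only 172.085 Da extra, because these identify mDAP as the attachment residue.
5. Require several concordant ions that the protein's own residues cannot explain, since those residues can give similar losses.
6. Specify the supported order, noting that stereochemistry is inferred from known wall chemistry.

If the spectra are inadequate, draft the Glu-first form as provisional and reacquire before paying. Evidence for trimming is limited to one overexpressed protein in one strain.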